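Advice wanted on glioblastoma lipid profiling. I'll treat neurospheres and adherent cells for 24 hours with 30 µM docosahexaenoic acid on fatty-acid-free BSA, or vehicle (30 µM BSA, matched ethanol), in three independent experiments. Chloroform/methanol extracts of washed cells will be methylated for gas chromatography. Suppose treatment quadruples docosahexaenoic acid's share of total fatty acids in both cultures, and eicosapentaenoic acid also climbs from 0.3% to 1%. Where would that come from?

Cells can shorten docosahexaenoic acid (DHA, 22:6n-3) to eicosapentaenoic acid (EPA, 20:5n-3) through one round of peroxisomal beta-oxidation, with auxiliary enzymes removing a double bond. A day with 30 µM DHA provides ample time and substrate for this.

I would first consider whether the EPA arrived in the DHA stock. If DHA rose from an illustrative 3% to 12%, an EPA gain of 0.7 percentage points would require contamination of roughly 8%, assuming similar incorporation. That is far above what a 98 to 99% pure reagent contains, and running the stock on your chromatograph would confirm it. The BSA is fatty-acid-free and matched, so it is an unlikely source.

DHA could also spare existing EPA by slowing its elongation or oxidation. That may contribute, but more than tripling the pool in 24 hours would need a substantial ongoing supply from other omega-3 fatty acids, which are usually scarce in culture media compared with your DHA dose. Nor does expressing results as shares explain the rise, since adding DHA to the total tends to dilute everything else.

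The extra EPA most likely comes from peroxisomal retroconversion of the DHA you added, in both cultures. I would describe it as consistent with retroconversion. If you need to establish the carbon source directly, feed uniformly carbon-13-labelled DHA and look for labelled EPA by mass spectrometry.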